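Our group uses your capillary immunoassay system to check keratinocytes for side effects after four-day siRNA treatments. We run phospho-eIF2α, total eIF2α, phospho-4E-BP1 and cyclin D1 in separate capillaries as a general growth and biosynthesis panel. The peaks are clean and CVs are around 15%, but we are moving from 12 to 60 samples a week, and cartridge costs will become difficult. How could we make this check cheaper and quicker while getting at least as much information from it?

I would switch routine screening to a puromycin incorporation assay in 96-well plates and save the capillary panel for hits. It measures protein synthesis directly, so it can catch slowdowns that your signaling markers miss.

1. Transfect in duplicate or triplicate, which fits 60 samples and controls on two or three plates. Keep cells subconfluent through day four, since crowding changes keratinocyte growth and differentiation.

2. Include non-targeting siRNA, no-puromycin wells and a cycloheximide control (50 µg/mL, added 15 minutes beforehand) on every plate.

3. Pulse with about 5 µg/mL puromycin for 15 minutes. Keep the interval since feeding constant, because fresh medium stimulates translation.

4. Fix in 4% formaldehyde, permeabilize, block, and stain with fluorescent anti-puromycin and a DNA dye.

5. Read on an imager or plate scanner. Cell count or DNA signal reports growth, and puromycin signal per cell reports biosynthesis.

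Without an imager, dot blot the lysates and normalize to total protein. You could also run anti-puromycin in one capillary per sample at equal loading, integrating the whole smear, which cuts capillary use from 240 to about 60 a week.

Run the old and new methods together for one or two batches to set thresholds. Freeze lysates from parallel wells so you can check eIF2α and 4E-BP1 in flagged samples without repeating the transfection.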